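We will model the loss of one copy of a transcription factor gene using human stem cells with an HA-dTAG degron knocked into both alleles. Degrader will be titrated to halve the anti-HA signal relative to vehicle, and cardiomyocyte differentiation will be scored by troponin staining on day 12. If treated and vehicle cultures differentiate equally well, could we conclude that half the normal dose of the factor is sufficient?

The claim concerns a fraction of the natural amount, but the denominator comes from an engineered allele. Those are interchangeable only if the engineering left expression alone. Where it did not, every point on a titration is mislabelled by the same factor, however reproducible the measurements look.

Here the vehicle-treated knock-in sets the scale. Should it contain twice the usual amount of factor, halving the HA signal would produce an ordinary cell's dose. The experiment would compare excess with normal, and the authors would dismiss haploinsufficiency without having modelled it. A low starting level would instead make the depletion deeper than stated. I cannot say that either occurs here. My concern comes from Plasmodium, where inserting an HA-glmS knockdown cassette can raise expression two- to threefold without inducer. That evidence is narrow and the mechanism unexplained, but it justifies a check.

The conclusion needs the unedited parental cells as a reference, and an assay that detects the factor without its tag. Please differentiate the parent and independent knock-in clones, each with vehicle and degrader, in at least three biological replicates. Quantify the factor at matched stages with a native antibody or targeted mass spectrometry, and confirm that degrader leaves the parent unaffected. Multiply the untreated knock-in's level relative to the parent by the fraction surviving treatment, and choose the dose that brings this product to 0.5. Then judge troponin staining at that dose against the parental cultures.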